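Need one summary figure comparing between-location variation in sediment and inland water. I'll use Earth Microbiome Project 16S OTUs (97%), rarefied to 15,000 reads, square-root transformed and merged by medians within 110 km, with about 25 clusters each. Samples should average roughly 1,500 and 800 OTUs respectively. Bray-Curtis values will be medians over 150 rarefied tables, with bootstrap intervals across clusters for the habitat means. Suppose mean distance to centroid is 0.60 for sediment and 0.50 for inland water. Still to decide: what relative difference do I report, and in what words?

The arithmetic gives me 0.60/0.50 = 1.20, but I want to know whether that reflects geography or simply sediment having nearly twice as many OTUs. Richness alone doesn't set Bray-Curtis, since two identical communities score zero however many taxa they hold. Finite sampling does matter, though. With about 10 reads per OTU in sediment and 19 in water, rare taxa drop in and out by chance, and the square root gives them extra weight. Taking medians over 150 rarefactions stabilises that contribution without removing it.

How large would it need to be? With 25 clusters, I multiply the centroid distances by about 1.44 to get typical pairwise dissimilarities of roughly 0.87 and 0.72. The habitats therefore retain about 0.13 and 0.28 of their possible overlap between locations, so sampling would have to halve sediment's overlap relative to water's to explain the gap.

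As a rough estimate, repeat draws from one community might differ by 0.3 in sediment and 0.2 in water. That costs sediment only about an eighth more of its overlap. If I crudely correct for both losses, the dissimilarities become about 0.81 and 0.65, leaving much the same ratio. Most of the distance comes from real turnover, and the equal cluster counts give me no reason to suspect unequal centroid bias.

I would report 20%, in these words: "Between-location variation in community composition was about 20% greater in sediment than in inland water, measured as mean Bray-Curtis distance to the habitat centroid (0.60 versus 0.50; square-root-transformed 97% OTU abundances at 15,000 reads)." I would add an interval for the ratio from the cluster bootstrap, and keep the metric in the sentence because the percentage is specific to that scale.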